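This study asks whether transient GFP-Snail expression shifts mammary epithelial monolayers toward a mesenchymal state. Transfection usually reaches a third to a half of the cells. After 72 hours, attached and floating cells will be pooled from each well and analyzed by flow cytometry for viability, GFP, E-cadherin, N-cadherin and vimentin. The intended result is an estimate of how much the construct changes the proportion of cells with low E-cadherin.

**Baseline.** Every experiment will include separate wells transfected with GFP alone, matched for efficiency, DNA amount and density. These wells will supply the reference for every population.

GFP-negative events in the Snail tube will be treated as exposed cells. Although the cytometer reads them singly, they grew in contact with expressing cells and in the same medium. If they lose more E-cadherin than the expressing cells do, a comparison between gates would suggest that Snail preserves E-cadherin even as the culture loses it. Dividing by the control tube's own gate ratio would leave this error in place.

**Measurement and calculation.**

1. We will harvest, stain and acquire paired wells identically, using a dissociation method that preserves cadherins.
2. We will select live single cells and divide them into GFP-positive and GFP-negative gates.
3. One threshold for low E-cadherin will be set from the GFP-only wells and applied to both conditions. L will be the number of cells below it divided by the number in the population concerned.
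4. The primary outcome will be L(all, Snail) − L(all, control).
5. Secondary outcomes will be L(negative, Snail) − L(negative, control) and L(positive, Snail) − L(positive, control). The latter includes any influence that expressing cells receive from their neighbors.
6. We will repeat these contrasts for vimentin and N-cadherin, since a partial transition can leave E-cadherin intact.
7. Each independent transfection will contribute one value per contrast. Pilot variability will determine the replicate number.

**Interpretation.** We will present the primary outcome with its confidence interval before identifying which gate carries it. A shift among negatives could reflect dim or lost expression, so it will be described as consistent with a neighbor effect. Confirmation will require scoring dye-labeled, never-transfected cells cultured with Snail or control transfectants. Within-tube comparisons will be used only if negatives demonstrably match between conditions.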